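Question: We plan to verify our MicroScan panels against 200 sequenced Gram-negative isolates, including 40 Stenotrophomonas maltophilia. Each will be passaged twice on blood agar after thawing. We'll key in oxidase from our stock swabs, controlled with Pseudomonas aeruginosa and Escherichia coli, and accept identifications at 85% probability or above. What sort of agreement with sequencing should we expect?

Best answer: One input to all 200 identifications comes from a single commercial product, checked only on easy cases. Supposedly equivalent reagents can pass the same check and still diverge on real samples, because specifications don't cover everything. Cell biologists meet this with the respiration inhibitor antimycin A: one lot can stop cells dividing while others hardly do, though all raise the same stress marker. Nobody knows why.

Your swabs could likewise pass both controls and give unexpected positives with S. maltophilia. If they do, agreement will fall and the panels will take the blame. That species is a fifth of your collection, so misnaming a quarter of it, say, would cost five percentage points. The evidence is too thin to forecast your actual rate.

Oxidase readings in this species can depend on the product, and a positive entry is enough for MicroScan to report another non-fermenter with every well correct. Before starting, compare your swabs with another manufacturer's test on the controls and ten or more confirmed S. maltophilia from outside your set. Favour whichever reads them negative while still detecting Pseudomonas. During verification, retest suspect positives with the other product, keeping those that both confirm. Where the better-verified product reads negative, recalculate with the wells unchanged, and report accuracy before and after.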